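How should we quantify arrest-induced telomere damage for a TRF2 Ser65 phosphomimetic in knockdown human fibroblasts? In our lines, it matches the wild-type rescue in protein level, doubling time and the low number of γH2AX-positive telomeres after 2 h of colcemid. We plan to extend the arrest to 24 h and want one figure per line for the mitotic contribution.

Unequal expression is the first thing a referee would query, but your protein levels match.

Any baseline taken during treatment needs thought when the mutated protein helps set the response time, because an early response gets counted as background. Certain TRF2 substitutions apparently bring deprotection forward from its usual four hours, so subtracting their 2 h foci discards real mitotic damage.

That error requires extra foci at 2 h, however, and your allele has none in your own cells. There is no early excess to misassign.

Use the usual subtraction. With 100 ng/mL colcemid, score 15 metaphases at 2 h and 30 at 24 h in each of three biological replicates. Take the 24 h mean minus the 2 h mean for each line, and show mutant and rescue beside ordinary control cells, since overexpressed wild-type TRF2 suppresses the normal arrest response.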